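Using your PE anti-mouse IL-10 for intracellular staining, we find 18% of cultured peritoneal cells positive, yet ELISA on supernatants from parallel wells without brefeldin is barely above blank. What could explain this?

The likeliest explanation is that much of the 18% is background, because peritoneal macrophages are strongly autofluorescent in the PE channel and rich in Fc receptors. Check whether the positives are large F4/80+ cells, and whether they persist when the IL-10 antibody is omitted. If they persist, it is autofluorescence, and gating each lineage separately or switching to APC should help.

For antibody sticking, use anti-CD16/32 and a fixable viability dye, add 2 to 5% rat serum during intracellular staining, and titrate down. Specific signal should disappear after preblocking with excess unlabelled antibody of the same clone, and should rise with stimulation plus brefeldin.

Alternatively, the cells may be making IL-10 and consuming it, which macrophages do readily. Adding an IL-10 receptor blocking antibody at about 10 µg/mL to the ELISA wells should then raise the reading.

The supernatant could also be too dilute or collected too early, since a few hours suits staining better than ELISA. Try a million cells per mL with 100 ng/mL LPS for 24 hours, and assay it neat. Spike IL-10 standard into some conditioned medium too, as poor recovery points to an ELISA problem.

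If the assays still disagree, Il10 qPCR on sorted macrophages and B cells gives an independent check.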